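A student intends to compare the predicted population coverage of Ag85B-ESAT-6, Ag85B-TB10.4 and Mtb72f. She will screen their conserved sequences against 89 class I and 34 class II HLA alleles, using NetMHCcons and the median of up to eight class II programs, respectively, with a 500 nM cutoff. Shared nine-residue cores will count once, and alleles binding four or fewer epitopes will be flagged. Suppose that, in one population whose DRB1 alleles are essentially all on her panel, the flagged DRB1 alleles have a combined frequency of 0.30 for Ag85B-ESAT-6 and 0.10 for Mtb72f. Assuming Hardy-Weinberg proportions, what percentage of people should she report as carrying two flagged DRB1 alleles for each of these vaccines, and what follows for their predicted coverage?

The detail to notice is that each person carries two DRB1 alleles, which are expressed codominantly. Someone with one flagged allele still has another predicted to present more than four epitopes, so the people of concern are those with two flagged copies, whether identical or different.

Could alleles missing from the panel distort that calculation? They would if a substantial share of the population's alleles had never been scored, since these could be either good or poor binders. Here essentially all the DRB1 alleles are represented, so the combined frequencies can be used directly.

Under Hardy-Weinberg proportions, the frequency of people with two flagged alleles is the square of the combined allele frequency. For Ag85B-ESAT-6, this is 0.30² = 0.09, or **9%**. For Mtb72f, it is 0.10² = 0.01, or **1%**. A further 42% and 18%, respectively, carry exactly one flagged allele and count as covered.

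Predicted DRB1 coverage, defined as carrying at least one unflagged allele, is therefore **91% for Ag85B-ESAT-6 and 99% for Mtb72f**. The threefold difference in flagged allele frequency becomes a ninefold difference in the proportion of people poorly covered. These figures describe predicted binding at one locus, and a flagged allele may still present up to four epitopes, so they are not vaccine failure rates. On her criterion, Mtb72f has the broader coverage in this population, by eight percentage points.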